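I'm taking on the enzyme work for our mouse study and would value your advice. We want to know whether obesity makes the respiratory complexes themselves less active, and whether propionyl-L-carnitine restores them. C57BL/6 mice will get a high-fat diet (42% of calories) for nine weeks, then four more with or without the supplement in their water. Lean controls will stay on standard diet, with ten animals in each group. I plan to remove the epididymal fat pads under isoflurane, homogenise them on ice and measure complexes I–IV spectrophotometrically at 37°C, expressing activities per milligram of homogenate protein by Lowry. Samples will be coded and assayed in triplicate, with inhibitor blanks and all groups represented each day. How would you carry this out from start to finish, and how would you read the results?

Activity per milligram of homogenate protein depends on both how well the complexes work and how much of that protein is mitochondrial. Obese epididymal fat commonly loses mitochondria and gains immune cells and matrix. A fall in mitochondrial share of roughly a third is plausible, and would lower all four activities that much with every enzyme intact.

The fat itself also matters. It scatters light, can inflate Lowry readings, and absorbs ubiquinone analogues, rotenone and antimycin, weakening both substrates and blanks. Carryover may be greater from obese pads, so it needs removing. Isoflurane inhibits complex I, but brief, matched exposure followed by dilution should leave little effect.

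I would record body weight and water intake to establish the dose, then collect pads after the same fast, weigh them and rinse off blood. Homogenise in cold sucrose, Tris and EGTA without albumin, which Lowry would count. Spin at about 800 g, draw the liquid from beneath the fat cake, and repeat. Keep an aliquot, pellet mitochondria from the rest at about 10,000 g, wash, and store at −80°C.

With matched freeze-thawing, measure rotenone-sensitive NADH oxidation at 340 nm for I, malonate-sensitive DCPIP reduction at 600 nm for II, antimycin-sensitive cytochrome c reduction at 550 nm for III, and cyanide-sensitive cytochrome c oxidation for IV. Check linearity with sample amount, and measure citrate synthase at 412 nm and complex abundance by immunoblot, ideally blue native.

As planned, the assay cannot tell you whether the complexes themselves are less active, so report activities per protein, per citrate synthase and per amount of complex. I expect lower activities per protein in obese mice, with much of the gap closing after correction, indicating fewer mitochondria. Only a deficit per amount of complex supports intrinsic impairment, and the supplement must reverse that deficit to count as restoring the enzymes.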